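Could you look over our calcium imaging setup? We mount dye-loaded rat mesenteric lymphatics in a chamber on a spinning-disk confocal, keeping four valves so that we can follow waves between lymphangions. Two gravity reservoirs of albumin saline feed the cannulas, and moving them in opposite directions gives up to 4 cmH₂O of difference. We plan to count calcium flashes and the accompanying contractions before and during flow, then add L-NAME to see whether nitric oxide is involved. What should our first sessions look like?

Start by adding 1 mM L-arginine to the 0.5% albumin saline in the reservoirs, tubing, cannulas and lumen. Reservoirs impose pressure, so the flow you get equals that pressure difference divided by cannula plus vessel resistance. Four-valve segments rarely slow at your gradients in ordinary saline, probably because shear is too low. With this nitric oxide precursor, most do.

Equilibrate for 45–60 minutes at 37°C and 3 cmH₂O, and image under albumin-free superfusate. Set inlet/outlet heights to 3/3, 4/2 and 5/1 cmH₂O for two minutes each. Require at least 75% of baseline contraction amplitude within ten minutes of levelling them, and report the responses as arginine-enhanced.

Move the inhibitor to separate, unsupplemented vessels, because arginine competes with L-NAME and often defeats it. Use two-valve segments, which usually respond unaided, and test before and after 20–30 minutes of 100 µM L-NAME in the bath. Avoid 1 mM, which itself weakens contractions.

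The evidence is limited and concerns contractions, so first check a few long segments with and without arginine in your chamber.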